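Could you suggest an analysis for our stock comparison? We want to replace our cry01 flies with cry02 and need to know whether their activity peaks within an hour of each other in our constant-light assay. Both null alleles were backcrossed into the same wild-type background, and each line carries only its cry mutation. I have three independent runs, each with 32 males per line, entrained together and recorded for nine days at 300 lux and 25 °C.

Records like yours arise because removing CRY lets the clock keep running in constant light, leaving each fly with a measurable daily peak. Light still enters through the visual system. That becomes a problem when flies also lack PDF or its receptor, because brightness can then erase or reverse a genotype difference, and several intensities are needed.

Your lines carry only cry mutations, so PDF signaling is intact. The phase of such flies barely moves between about 30 and 1,000 lux, and your single intensity is adequate.

Go ahead with the ordinary comparison. Report rhythmicity and period for both lines, then fit a cosine to each fly's activity on the same day, such as day two. Take the circular mean of the peaks for each line and calculate ((cry02 − cry01 + 12) mod 24) − 12 within each run. Average those differences, bootstrap flies within line and run for a confidence interval, and check that the runs agree. If the whole interval lies within one hour of zero, the replacement meets your criterion.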